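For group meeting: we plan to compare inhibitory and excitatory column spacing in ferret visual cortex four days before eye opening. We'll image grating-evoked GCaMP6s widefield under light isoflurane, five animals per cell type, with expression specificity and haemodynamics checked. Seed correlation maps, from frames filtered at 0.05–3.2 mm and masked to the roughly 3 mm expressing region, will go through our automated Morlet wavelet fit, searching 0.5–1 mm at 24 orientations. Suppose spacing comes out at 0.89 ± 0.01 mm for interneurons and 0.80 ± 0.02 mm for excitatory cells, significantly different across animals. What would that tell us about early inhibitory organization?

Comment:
The natural reading is that inhibitory columns start out about a tenth wider apart than excitatory ones, so we should ask how we could get those numbers without that being true. Leaky expression and blood signals are already covered. Isoflurane could affect the populations differently, but both groups get the same regimen, and it should alter response strength more readily than the distance between columns. Five animals per group is modest, though the test is properly across animals, and more would not cure a systematic bias.

What the fit does when there are no columns is harder to dismiss. It picks the best wavelength between 0.5 and 1 mm whether or not anything repeats. Four days before eye opening, gratings might drive interneurons broadly, with most of the expressing region rising and falling together. Our 3.2 mm cutoff is about the size of that region, so much of this shared response would survive filtering. Each seed map would then be a smooth hill or plateau ending at the mask, which favours the largest wavelets. Mix in some shorter fits from noise, and an average of 0.89 mm is quite plausible.

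The small error offers no reassurance, because a number set by the same filter, mask and search range would reproduce very well between ferrets. Interneurons may truly be modular at this age, but nothing in the described pipeline tests that. The excitatory value sits further from the ceiling, yet it needs the same scrutiny.

We would therefore read the result as a difference in the spatial structure of evoked correlations that does not yet establish wider inhibitory spacing. We are confident about that limit, while the artefact itself is only a serious possibility. Before calling either number a spacing, we will look for a trough and secondary peak in each animal's correlation profiles, and run smooth, nonperiodic surrogate frames through the identical pipeline to see whether they also return about 0.9 mm.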